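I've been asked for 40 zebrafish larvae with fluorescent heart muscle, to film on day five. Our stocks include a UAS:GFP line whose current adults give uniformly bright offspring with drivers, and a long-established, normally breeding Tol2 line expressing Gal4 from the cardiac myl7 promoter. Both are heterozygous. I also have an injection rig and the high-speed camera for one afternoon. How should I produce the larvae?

UAS silencing comes to mind first, but these very adults give bright offspring.

I'd also be relying on an integrated activator being tolerated for days, and a foreign regulator can work well early yet kill before the readout. Ubiquitous Gal4-VPR does that: 15 pg with transposase leaves next to no five-day larvae, whereas most tolerate QF-VPR. Though unexplained, this is good reason to change a driver or confine its expression.

But that warning concerns broad expression. Our Gal4 is already confined to heart muscle, in a line that grows up and breeds normally while expressing it. I have no reason to rebuild it or inject anything.

I'll make the ordinary cross of driver to reporter. A quarter of the offspring should inherit both, so 160 embryos would give about 40. I'll collect 240 for a margin, sort for green hearts on day two, and film on day five.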